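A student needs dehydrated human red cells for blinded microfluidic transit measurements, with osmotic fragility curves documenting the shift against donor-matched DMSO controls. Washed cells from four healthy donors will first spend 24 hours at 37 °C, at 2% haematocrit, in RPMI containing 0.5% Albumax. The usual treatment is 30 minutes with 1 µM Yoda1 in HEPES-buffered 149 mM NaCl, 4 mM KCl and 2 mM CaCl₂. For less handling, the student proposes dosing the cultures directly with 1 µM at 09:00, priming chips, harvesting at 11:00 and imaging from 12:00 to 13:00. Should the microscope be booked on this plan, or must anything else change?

Yoda1 has to leave its DMSO stock, cross the medium and enter the red cell membrane to activate Piezo1. In the usual saline, there is no protein to intercept it. Where could it go in the culture? Albumax at 0.5% supplies about 5 g/L of lipid-rich albumin, roughly 75 µM, against 1 µM of a very hydrophobic drug. Even moderate binding would remove much of the free Yoda1, so the same nominal dose could be far weaker.

Would two hours make up for that? Longer exposure might let a small flux accumulate, but binding equilibrates quickly and waiting does not raise the free concentration. Red cells also pump calcium out vigorously, so weak entry may never activate the Gardos channels enough to drive potassium, chloride and water loss.

The calcium supply points the same way. RPMI contains about 0.4 mM, compared with 2 mM in the usual buffer, and albumin binds some of that. Is potassium exit another obstacle? At about 5 mM outside, the outward gradient remains steep, so it is not. Nor should a day at 2% haematocrit exhaust the glucose, and the donor-matched controls share any effects of culture.

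What would reach the chips? The cells might be barely or unevenly dehydrated, making unchanged transit times uninformative. The fragility curves would document a failed treatment, but would not recover the samples or microscope session. Raising the dose in medium would require its own titration, which defeats the aim of saving effort, whereas the established treatment fits comfortably into the same morning.

Book the microscope for 12:00, but change the dosing step. Wash the cultures free of Albumax at about 10:00, give 1 µM Yoda1 or matched DMSO in the usual HEPES saline with 2 mM calcium at 10:30, and harvest at 11:00.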